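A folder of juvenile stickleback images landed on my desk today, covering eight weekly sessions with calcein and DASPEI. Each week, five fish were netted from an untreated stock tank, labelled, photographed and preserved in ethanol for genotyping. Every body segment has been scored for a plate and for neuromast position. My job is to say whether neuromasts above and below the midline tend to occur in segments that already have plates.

A hasty report would wrongly discount the later sessions as spoiled by repeated DASPEI. That concern arises when the same fish is restained, which reportedly leaves neuromasts unlabelled. Labs differ on this, and anyone reusing fish should check against stage-matched siblings stained for the first time. These fish, however, went from untreated stock to ethanol, so even week eight shows a first exposure. I will use all the sessions as usual, order the fish by plate count, and compare the proportions of plated and unplated segments that have neuromasts off the midline.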